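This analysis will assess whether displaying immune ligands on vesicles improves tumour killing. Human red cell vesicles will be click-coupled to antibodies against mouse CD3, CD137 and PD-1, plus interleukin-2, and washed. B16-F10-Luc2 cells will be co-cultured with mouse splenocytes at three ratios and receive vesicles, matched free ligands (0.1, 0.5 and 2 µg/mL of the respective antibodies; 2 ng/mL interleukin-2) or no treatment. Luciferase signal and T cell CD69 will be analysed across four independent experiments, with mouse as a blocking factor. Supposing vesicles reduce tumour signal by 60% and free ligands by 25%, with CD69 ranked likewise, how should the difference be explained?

Let's start with supply. Anti-CD3 at 0.1 µg/mL gives roughly 4 × 10¹¹ molecules per mL, against perhaps 5 × 10¹⁰ receptors on a million T cells, so neither arm should run short. Interleukin-2, at roughly 130 pM, could be consumed over days, but both arms start equal and activated cells make more.

Could the carrier itself be responsible? We have about 10¹³ antibodies per mL, so several hundred per vesicle implies roughly 10¹⁰ to 10¹¹ vesicles, or tens of micrograms of protein, per mL. That means haem in the low micromolar range, mostly enclosed. To explain the gap, the carrier would have to remove nearly half the tumour signal left by free ligands. That is unlikely for washed red cell vesicles, and direct toxicity would not readily explain higher CD69. Human proteins should activate few naive mouse T cells in a short culture, whereas anti-CD3 reaches nearly all. Isotype-coupled vesicles would confirm this.

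We should therefore explain the difference as stronger T cell activation through multivalent display. CD3 and CD137 signal best when clustered, which vesicles provide directly, while free antibodies depend largely on splenocyte Fc receptors. We cannot yet say which ligand contributes most, and the lower luciferase signal may include growth arrest alongside killing.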